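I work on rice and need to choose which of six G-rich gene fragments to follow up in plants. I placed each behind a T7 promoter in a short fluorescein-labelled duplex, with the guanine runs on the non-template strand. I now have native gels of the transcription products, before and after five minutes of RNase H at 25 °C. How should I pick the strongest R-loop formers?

Shifted bands arise when new RNA stays paired with its template, displacing a strand that may fold into a G-quadruplex. Short-looped quadruplexes can make these R-loops partly RNase H-resistant, so ranking by signal lost could discard your best candidates.

Rank by both R-loop bands' combined share of undigested lane DNA. Confirm that both run above a quadruplex-only marker, both vanish when ITP plus GMP replaces GTP, and only the slower vanishes with 7-deaza-GTP plus GMP.

Results vary among labs and mostly concern thymine loops, so check your fragments with digestion time courses at 25 °C and 37 °C.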